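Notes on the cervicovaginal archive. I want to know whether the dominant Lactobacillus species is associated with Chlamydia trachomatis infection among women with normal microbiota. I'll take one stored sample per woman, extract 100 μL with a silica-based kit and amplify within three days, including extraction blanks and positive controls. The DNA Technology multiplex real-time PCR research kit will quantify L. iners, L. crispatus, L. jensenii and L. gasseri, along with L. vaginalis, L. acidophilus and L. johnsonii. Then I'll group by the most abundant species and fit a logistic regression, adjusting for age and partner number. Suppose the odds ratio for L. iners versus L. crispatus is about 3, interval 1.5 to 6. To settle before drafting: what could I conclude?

An odds ratio of 3 would mean that women dominated by L. iners have about three times the odds of chlamydia of women dominated by L. crispatus, at the same age and partner number. The interval excludes one, although it allows anything from a modest to a strong association.

The grouping depends on a research kit, so could it be naming the wrong species? The likeliest confusions are between close relatives, such as L. gasseri and L. johnsonii, or L. crispatus and L. acidophilus. L. iners and L. crispatus are well separated in sequence and straightforward to distinguish by PCR. I also only need to know which species is most abundant. In normal microbiota, the leader often exceeds the others tenfold or more, so a little cross-reaction would change the assignment only in near ties. Other vaginal bacteria are by definition a minority in these samples and could hardly supply the dominant signal.

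Direction matters too. Infected and uninfected women go through the same assay, and occasional swaps between the two groups would tend to pull the odds ratio towards one. To create a threefold association, the kit would have to call L. iners falsely and preferentially in infected women. Chlamydia is unrelated to lactobacilli and its DNA is usually far less abundant, so that is implausible. I can use the species assignments as they stand.

Since there is one sample per woman, the result describes an association and leaves open which came first. I could write: "Among women with normal microbiota in this archive, L. iners dominance was associated with about threefold higher odds of C. trachomatis infection than L. crispatus dominance, after adjustment for age and partner number (odds ratio about 3, interval 1.5 to 6)."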